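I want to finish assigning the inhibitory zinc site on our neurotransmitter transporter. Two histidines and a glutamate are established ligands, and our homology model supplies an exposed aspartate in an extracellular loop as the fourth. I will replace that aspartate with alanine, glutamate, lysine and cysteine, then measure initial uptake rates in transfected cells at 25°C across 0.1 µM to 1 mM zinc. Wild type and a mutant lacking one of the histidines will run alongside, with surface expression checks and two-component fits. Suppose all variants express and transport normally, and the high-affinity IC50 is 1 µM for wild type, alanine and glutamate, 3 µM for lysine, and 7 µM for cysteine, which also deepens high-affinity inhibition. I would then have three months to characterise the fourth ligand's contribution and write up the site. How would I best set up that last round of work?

The alanine result is the hardest to square with the model. Alanine removes the carboxylate that would coordinate zinc, so I would expect losing a real ligand to weaken inhibition appreciably, yet the IC50 stays at 1 µM. Tolerating glutamate tells me little once alanine works equally well, and a homology model is least reliable in its loops.

An IC50 from uptake is only an indirect measure of binding, so could a real loss be hidden? Normal surface expression and transport make a large change in transporter number or cycling unlikely. A conformational shift might offset weaker binding, but it would have to cancel it almost exactly. Zinc binding by the medium could compress differences, although the assay resolves threefold and sevenfold shifts, and the histidine mutant will show what losing a true ligand looks like. Water or a neighbouring residue might replace the aspartate, but then I would still have no measurable contribution to characterise.

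Lysine and cysteine do change something, but neither requires the native residue to touch zinc, although findings on such effects at non-contact positions vary from lab to lab. A positive charge nearby could weaken binding threefold by repulsion or by disturbing the loop. Cysteine introduces a potential zinc ligand of its own, which could rearrange the site or alter how strongly bound zinc slows transport. Its deeper inhibition could also shift the fitted IC50, because amplitude and midpoint can trade off in a two-component fit. Both results fit a residue near the site. If I spent three months treating them as evidence of coordination, I could end up assigning to aspartate properties that I had introduced myself.

I am therefore fairly confident that this side chain is unnecessary for high-affinity inhibition, though less sure what occupies the fourth position, which could be water. I will drop the planned characterisation and use the last round to put a tight confidence interval on alanine versus wild type, with the histidine mutant alongside. Unless that reveals a shift, I will write up three established ligands, a dispensable aspartate that may lie nearby, and an unassigned fourth position.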